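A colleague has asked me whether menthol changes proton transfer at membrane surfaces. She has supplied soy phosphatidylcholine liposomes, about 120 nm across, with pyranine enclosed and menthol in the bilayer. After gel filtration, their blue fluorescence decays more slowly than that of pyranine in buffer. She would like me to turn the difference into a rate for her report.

First I need identical liposomes without menthol, freshly stripped of external dye. Simply enclosing pyranine in phosphatidylcholine can bring its rate from about 9 ns⁻¹ down to around half that. A hydrophilic dye can still interact with the concentrated lipid around it, so her difference might have nothing to do with menthol.

I'll filter both batches immediately before recording, since unequal amounts of outside dye would create a difference of their own. With buffer and pH matched, I'll excite at 400 nm and detect at 450 nm. I'll extract each rate from the early decay, allowing for the instrument response and using 5 ns⁻¹ as an adjustable first guess. A bulk-like control would send me looking for escaped dye.

There is little evidence behind that guess, and soy lipid may behave differently from POPC. My control will establish the baseline, and anisotropy can test the suspected association.

Even then, I won't have answered her surface question. Slowed, trapped dye can remain blind to interfacial changes. For that, I'll propose lipid-tethered pyranine, measured with and without menthol.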